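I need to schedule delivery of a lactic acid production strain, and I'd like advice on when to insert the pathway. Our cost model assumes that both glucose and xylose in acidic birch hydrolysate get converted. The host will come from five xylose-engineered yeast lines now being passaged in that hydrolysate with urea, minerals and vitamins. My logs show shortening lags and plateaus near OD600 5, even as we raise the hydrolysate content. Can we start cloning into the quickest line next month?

Your plateau stays low although the sugar supply rises. These lines may be gaining tolerance while stopping short of xylose, which would undermine your cost model.

Assay the spent medium before cloning. If xylose remains, branch most lines into 10 g/L yeast extract so that selection extends through xylose consumption. Begin each passage at no more than OD600 0.1, so cell numbers cannot substitute for adaptation.

Then choose your host by xylose removal and final biomass in concentrated production medium, because only some enriched isolates are likely to perform there. Insert the pathway afterwards, and recheck tolerance.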